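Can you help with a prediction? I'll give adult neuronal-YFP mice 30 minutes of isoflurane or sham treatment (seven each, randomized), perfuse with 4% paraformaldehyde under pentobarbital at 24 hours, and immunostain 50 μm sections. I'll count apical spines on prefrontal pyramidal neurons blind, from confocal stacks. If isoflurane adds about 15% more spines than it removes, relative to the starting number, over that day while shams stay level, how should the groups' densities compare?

I'll begin with the bookkeeping. Final density is starting density plus gains minus losses, provided dendritic length stays the same. If a dendrite starts with roughly 100 countable spines per 100 μm, a net gain of 15% takes it to 115, while a sham dendrite stays at 100.

Could a single fixed snapshot hide the change? It would if formation and elimination rose equally, but here gains exceed losses by a stated amount. Adding 20 and removing 5 gives the same 115 as adding 35 and removing 20. I couldn't distinguish those histories, but both produce the density difference being asked about.

I also wonder whether collection could erase it. Pentobarbital acts for only a few minutes before fixation, against 24 hours for the difference to accumulate, and both groups receive it. With prompt perfusion, it is very unlikely to remove 15 spines per hundred selectively. Likewise, shrinkage of roughly 5 to 10% would raise both densities by the same factor and leave their ratio intact.

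Then there is detection, since new spines are often thin and some will hide above or below the shaft. If I detected new spines only two-thirds as efficiently as old ones, the measured gain would be nearer 10%. Bright YFP with immunostaining and finely spaced stacks should keep that loss modest, and it wouldn't reverse the direction.

So I expect the isoflurane group to have about 15% higher apical spine density, a ratio near 1.15, or perhaps slightly less as measured. If variation between mice is roughly 10%, seven per group gives a standard error on the difference of about 5 percentage points. The increase would then probably be detectable, although individual animals would overlap and significance isn't assured. I would report it as a net gain in spines, leaving the separate formation and elimination rates open.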